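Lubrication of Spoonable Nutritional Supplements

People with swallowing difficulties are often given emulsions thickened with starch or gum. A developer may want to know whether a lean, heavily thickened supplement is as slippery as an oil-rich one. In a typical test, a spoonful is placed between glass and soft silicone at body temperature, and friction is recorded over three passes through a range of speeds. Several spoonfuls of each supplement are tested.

Each pass works the emulsion, so the next encounters an altered material. Replication therefore comes from new spoonfuls. At every speed, sum the first-pass friction coefficients and divide by the number of spoonfuls. Repeat for each later pass, and compare supplements on a separate graph for each.

Rejecting pass 1 as a warm-up can make unlike products appear equivalent, since a heavily thickened emulsion may approach the richer one's slipperiness only after shearing. Whether a particular supplement does so must be checked on these graphs. Combine passes only when they agree within replicate scatter for every product.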